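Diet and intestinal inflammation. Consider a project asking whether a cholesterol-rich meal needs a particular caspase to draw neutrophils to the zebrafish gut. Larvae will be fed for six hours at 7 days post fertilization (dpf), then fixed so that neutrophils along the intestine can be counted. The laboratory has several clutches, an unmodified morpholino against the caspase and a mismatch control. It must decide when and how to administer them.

Morpholinos are traditionally injected into eggs, but their effect is declining after about 5 dpf. Their poor passage across membranes suggests that older larvae would require gavage or a cell-penetrating conjugate. In the larval intestine, however, enough ordinary oligo enters from the surrounding water to give partial knockdown. Immersion in oligo against ASC or IL-1β prevents myeloid cells from accumulating after a high-cholesterol meal.

To apply this, place 6 dpf larvae in 20 µM caspase morpholino and their siblings in 20 µM mismatch control. Leave them for 24 hours, then feed with the oligos still in the water. Fix both groups together and count blind. Since protein already made must decay, a stable target calls for more time. A 48-hour soak partially lowers GFP and offers a starting point to adjust.

Fewer neutrophils than in control siblings would support a role for the caspase. Equal counts would leave the matter open, because knockdown is incomplete and its efficacy for this target is not established. Immersion is therefore the first experiment to run, with a null mutant reserved for questions that demand total loss.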